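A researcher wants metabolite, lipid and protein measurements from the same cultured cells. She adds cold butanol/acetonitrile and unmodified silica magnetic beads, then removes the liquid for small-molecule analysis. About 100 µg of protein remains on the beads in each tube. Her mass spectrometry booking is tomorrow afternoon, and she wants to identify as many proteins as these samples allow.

**1. She has all night available. Which digestion should she choose?**

She should choose heat-stable rapid trypsin at 60 °C, expecting roughly 25–30% more proteins than standard trypsin yields overnight at room temperature. The aggregates may be hard to reach without heat or denaturant, but this explanation is untested. The evidence is narrow and supports the whole protocol, without showing that long incubation itself does harm.

**2. How does she carry it out?**

She resuspends the beads in 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide. She adds 10 µg of rapid trypsin and shakes at 1,000 rpm and 60 °C for 40 minutes. She then collects the supernatant, adds 50 µL of 2.5% trifluoroacetic acid and desalts.

**3. Would fewer missed cleavages prove that overnight digestion was better?**

No. That measure ignores protein left on the beads, so it can favor the digest that identifies the least. She should compare about four equal-input replicates per method, ranking them by protein and peptide identifications, sequence coverage and reproducibility.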